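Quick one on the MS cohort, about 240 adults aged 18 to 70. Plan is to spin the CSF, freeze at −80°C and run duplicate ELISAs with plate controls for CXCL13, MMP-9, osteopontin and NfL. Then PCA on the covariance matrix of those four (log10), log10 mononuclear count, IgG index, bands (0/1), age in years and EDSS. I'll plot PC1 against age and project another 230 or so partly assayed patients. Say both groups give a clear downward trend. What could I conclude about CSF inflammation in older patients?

I'll start with how much variance each variable brings, because a covariance PCA weights them in their own units. Ages from 18 to 70 probably have a standard deviation of roughly 12 years, giving a variance near 150. EDSS might contribute roughly 3 to 4. Each of the five log10 measurements might contribute 0.1 to 0.5, the IgG index about 0.3, and bands at most 0.25. Age therefore holds around 95% of the total, against roughly 1 to 2% for all the CSF measures together.

Could the markers compete by being strongly correlated? Even perfect correlation would give them a combined variance of only about 2. PC1 will be almost exactly centred age, with a loading near 1 in magnitude and a small contribution from EDSS. Plotting it against age will give a nearly straight line whether inflammation rises, falls or stays flat. The sign of a component is arbitrary, so even the downward direction means nothing.

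I then wonder whether the second group offers confirmation. Those patients are projected with the same loadings, and their ages are known even where assays are missing. They will fall along the same line almost regardless of their CSF values or how I fill the gaps.

So I could conclude nothing about CSF inflammation from these trends, since both essentially plot age against itself. I would remove age and EDSS, standardise the CSF variables and rerun the PCA, orienting the score so that higher means more inflammation. Standardising alone would leave age built into the score. I would also analyse NfL separately, because it reflects axonal injury and rises with normal ageing. Then I would regress the score and individual markers on age, allowing for treatment, recent relapse and disease course, and check the second group using only markers actually measured. A decline there would support lower CSF inflammation in older patients at sampling.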